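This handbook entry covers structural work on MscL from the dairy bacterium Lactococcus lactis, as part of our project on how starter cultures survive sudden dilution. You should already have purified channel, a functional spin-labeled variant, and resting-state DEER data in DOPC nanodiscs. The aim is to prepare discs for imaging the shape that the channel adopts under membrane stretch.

Try DSPC first, because thinner lipids can leave channels closed in nanodiscs despite favoring opening in liposomes.

1. Mix channel, MSP1D1 and solubilized DSPC at 1:1:80 by moles. This long lipid expands E. coli MscL in discs.
2. Allow 40 minutes at room temperature, then adsorb detergent overnight at 4 °C. Approaching its 55 °C melting point might reduce expansion.
3. Compare DEER distributions against DOPC, since the effect is unverified in other channels.
4. Image only preparations that shift reproducibly toward expanded distances, because well-formed discs can still hold closed protein.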